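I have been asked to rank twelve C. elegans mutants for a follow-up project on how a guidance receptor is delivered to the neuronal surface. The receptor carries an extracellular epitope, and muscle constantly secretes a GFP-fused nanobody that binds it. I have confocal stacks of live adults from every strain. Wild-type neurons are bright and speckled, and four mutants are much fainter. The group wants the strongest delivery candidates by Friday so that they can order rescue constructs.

The natural first move is to sort by green intensity and nominate the faintest strains. But nothing washes this label away, and it rides into the neuron on the receptor. Those speckles could be accumulated endosomal signal, which acidity and degradation need not erase. An uptake mutant with perfectly good delivery could then top my ranking.

So I first need to know which pool makes wild type bright. I will compare summed punctate and diffuse green, and check the puncta against RAB-7 and AP-2, since some may be surface clusters. Then I will score total green and puncta per micron separately for each strain. If internal signal dominates and both scores fall, I should suspect reduced uptake first.

Poor delivery could also lower both, so I need a red tag on the cytoplasmic tail of the endogenous receptor. Red held in the cell body would support a delivery defect, whereas ample red along the membrane would point toward uptake. I must also confirm nanobody secretion. Friday's ranking will be provisional, and the constructs should wait.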